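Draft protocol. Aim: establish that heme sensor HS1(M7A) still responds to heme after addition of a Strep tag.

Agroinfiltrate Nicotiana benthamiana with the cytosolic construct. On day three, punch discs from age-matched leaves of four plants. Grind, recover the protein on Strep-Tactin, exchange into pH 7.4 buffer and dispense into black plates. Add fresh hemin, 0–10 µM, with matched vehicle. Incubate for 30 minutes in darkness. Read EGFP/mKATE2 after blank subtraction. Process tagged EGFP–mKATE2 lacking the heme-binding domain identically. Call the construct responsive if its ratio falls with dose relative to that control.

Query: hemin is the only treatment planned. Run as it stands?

HS1 reports heme binding to a cytochrome b562 domain, which quenches EGFP while largely sparing mKATE2. It is normally used in the reducing cytosol, whereas hemin supplies ferric heme, so the first issue is whether a reductant is needed. The M7A substitution weakens binding, but the variant still binds ferric heme, and a titration reaching 10 µM should give substantial occupancy. That is enough for a yes or no test.

Expression in leaves could introduce chlorophyll fluorescence, poor hemin penetration and cellular heme breakdown. Here the protein is purified and exchanged into buffer before treatment, which removes the delivery problem and most pigments and enzymes. Grinding might expose the sensor to endogenous heme and leave it already filled. That would be a serious concern for the tightly binding parent, but the weaker variant should lose much of its ferric heme during washing and buffer exchange, making saturation unlikely.

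Hemin can also absorb excitation or emission light and quench fluorescence nonspecifically. The control lacking the binding domain has the same fluorophores and receives the same doses, so the stated criterion accounts for this. Buffer and matched vehicle limit pH effects on EGFP, while fresh hemin and darkness limit aggregation and photochemical damage.

None of these risks seems likely to defeat the narrow aim of showing that the tagged sensor still responds. Run the protocol as it stands, with hemin as the only treatment.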